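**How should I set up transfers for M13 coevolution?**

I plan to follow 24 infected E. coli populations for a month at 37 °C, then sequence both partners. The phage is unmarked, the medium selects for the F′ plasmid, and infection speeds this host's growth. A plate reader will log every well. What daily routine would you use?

**Best answer**

One of your partners lives outside the chromosome, and nothing in the medium requires it. Such passengers can dwindle over many generations, because any daughter that fails to inherit one still founds a viable lineage.

Your selection keeps the receptor plasmid, but leaves M13 optional. With plain daily dilution it can vanish from most populations within about three weeks, even when infection improves growth. Imperfect inheritance is probably responsible, though resistance hasn't been excluded. Those populations may keep growing fast, so you could mistake bacteria evolving alone for coevolution.

Supply about 1% uninfected ancestor at every transfer, which can maintain the phage, probably through new infections. Grow the ancestor overnight from frozen stock in the same medium, and dilute it 1:100. Put 2 µl of that and 2 µl of yesterday's whole culture into 196 µl of medium, adjusting if the undiluted cultures differ in density. Give uninfected controls the same addition.

Every five passages and at the end, spot 2 µl of filtrate from each population on a 0.7% agar overlay seeded with ancestor. Follow negative spots with PCR for phage genes.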